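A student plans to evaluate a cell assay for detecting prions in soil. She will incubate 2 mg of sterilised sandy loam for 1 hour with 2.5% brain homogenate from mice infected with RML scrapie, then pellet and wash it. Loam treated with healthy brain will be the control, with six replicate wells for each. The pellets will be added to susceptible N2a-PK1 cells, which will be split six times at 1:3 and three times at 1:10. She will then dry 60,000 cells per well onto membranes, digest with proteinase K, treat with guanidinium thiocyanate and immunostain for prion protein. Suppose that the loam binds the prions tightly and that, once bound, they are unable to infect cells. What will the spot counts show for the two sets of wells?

If the bound prions cannot infect, the cells will make no new protease-resistant prion protein, so any extra spots would have to come from the original inoculum. That deserves a thought, because RML prion protein on soil would survive proteinase K and stain after guanidinium treatment, whether or not it was infectious.

Her passaging makes this unlikely to matter. Six 1:3 splits give a 729-fold dilution, and three 1:10 splits bring it to 729,000-fold. Of the original 2 mg of loam, that leaves roughly 3 ng. Even if it initially carried a generous 100 ng of resistant protein, only about a tenth of a picogram would remain, scattered among fine particles. That might give an occasional speck, but hardly a substantial count. Particles stuck to or inside cells are diluted along with those cells, and coarse grains tend to be left behind on transfer to fresh wells. A convincing false positive would require the inoculum to escape much of the dilution over nine successive splits.

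Soil itself could trap antibody or look like spots, but very little will reach the membrane, and the healthy-brain control contains the same loam. Normal prion protein in both sets will be digested by proteinase K.

She should therefore see background counts in both sets, probably zero to a few spots per well, with no meaningful difference between them. Under your assumption, the assay will read negative even though the loam held prions, because it detects their propagation in cells.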